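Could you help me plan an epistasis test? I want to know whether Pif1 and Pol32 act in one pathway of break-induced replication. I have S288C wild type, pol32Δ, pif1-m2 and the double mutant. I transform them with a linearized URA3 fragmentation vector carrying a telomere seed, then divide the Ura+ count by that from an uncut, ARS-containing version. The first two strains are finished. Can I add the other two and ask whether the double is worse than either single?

Change the denominator first. A circle with a telomere seed can give no transformants in pif1-m2, although it needs no repair. Zero leaves efficiency undefined, and a low count inflates it, which could conceal the double mutant's defect. The evidence comes from one vector, so pilot yours alongside a seed-free URA3 CEN/ARS plasmid.

For all four strains, divide linear-vector colonies by seed-free colonies from the same competent preparation, correcting for fractions plated. Repeat the two finished strains, because changing controls shifts their ratios. Judge epistasis from at least three independent experiments normalized this way.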